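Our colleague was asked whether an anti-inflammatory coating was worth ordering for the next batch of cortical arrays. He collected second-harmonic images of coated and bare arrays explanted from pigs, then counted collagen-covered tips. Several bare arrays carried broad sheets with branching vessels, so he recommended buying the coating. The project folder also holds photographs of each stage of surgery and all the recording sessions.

Counting collagen-covered tips is the usual approach, but it treats native pia torn away with a device as scar formed during implantation. One displaced sheet can cover most of an array, so the apparent coating benefit could reflect how the devices came out.

Hold the order and use those vessels. Trace them in the view facing the tips, mirror the traces, and overlay them on each pre-insertion photograph with the electrode grid in position. Matching paths indicate original pia. Support for this test is slim, so verify that rotated and shifted overlays fit worse.

Next, open the matched electrodes' recordings. Large spikes persisting into late sessions support tips that lay in cortex and acquired their covering at removal. Weak signals cannot separate that from failed penetration.

Relabel both groups as pial, probably fibrotic or unresolved, looking separately for cellular growth down the shanks because scar can coexist with pia. Compare the coatings with pia excluded, both with and without unresolved electrodes. Only a benefit that survives should count toward the purchase.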